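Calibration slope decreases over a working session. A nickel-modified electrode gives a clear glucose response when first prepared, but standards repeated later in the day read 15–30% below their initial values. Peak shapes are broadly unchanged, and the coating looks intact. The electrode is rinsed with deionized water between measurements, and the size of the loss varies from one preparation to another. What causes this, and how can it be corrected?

The likeliest cause is a gradual loss of active nickel sites, either because oxidation products accumulate or because the nickel hydroxide layer is still changing after preparation. Neither is visible, and a water rinse corrects neither. Differences in loading and conditioning would explain the variation between preparations.

Assuming you work in alkali, condition each new electrode in 0.1 M NaOH between about 0 and +0.7 V vs Ag/AgCl at 50 mV/s until successive scans overlap, typically 20–50 cycles. Between samples, rinse and run five to ten cycles in glucose-free NaOH. Keep the electrode wet, and standardize the deposition charge or casting volume.

The next possibility is drift in the solutions or reference. Open NaOH absorbs carbon dioxide, glucose degrades in alkali, and Ag/AgCl references drift in it. Keep the electrolyte capped, add glucose from a water stock just before measuring, and check the reference against a spare. A shifted nickel peak points toward the electrolyte or reference, and even a small shift matters if you read current at a fixed potential.

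Nickel may also be dissolving or losing electrical contact, especially if you work in neutral buffer. A thin Nafion overcoat helps with adhesion, while dissolution calls for a higher pH or less time at oxidizing potentials.

To separate these, record a blank voltammogram and a midrange standard at the start of the day. Once the response has fallen, repeat both with fresh solutions, then again after cleaning cycles. Recovery with fresh solutions implicates the solutions, and recovery after cycling implicates fouling. A permanently smaller nickel reduction peak area means that active nickel has been lost, while a stable area with a persistently low glucose response suggests film aging or stubborn fouling.

If some drift remains, run a standard every five samples and interpolate the slope between checks. Recalibrate when it moves by more than 10%, and replace the coating if cleaning no longer gives a stable response.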